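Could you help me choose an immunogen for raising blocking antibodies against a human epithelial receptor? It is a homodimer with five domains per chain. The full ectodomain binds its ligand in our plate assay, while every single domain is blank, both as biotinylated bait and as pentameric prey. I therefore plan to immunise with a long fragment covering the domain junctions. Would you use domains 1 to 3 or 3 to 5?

Postpone that choice until you have tested all five domains by surface plasmon resonance. A homodimer's binding domain can be blank in both plate orientations yet retain its affinity on a chip, so your data do not implicate a junction. Immobilise the biotinylated domains, full ectodomain and tag-only reference at equal molar levels. Inject freshly gel-filtered monomeric ligand at 0.1 to 10 times the intact KD. If one domain shows specific, saturable binding of near-intact affinity, direct your antibodies there. Evidence for such recovery is limited, so if none binds, check folding and oligomeric state before trying longer fragments.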